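**Clearing Potato virus S by shoot-tip cryotherapy**

In potato, freezing shoot tips after an ordinary exposure to PVS2 vitrification solution, such as 60 minutes, gives plants that still carry Potato virus S. Choosing the exposure for good regrowth therefore fails. Shortening it to 5 minutes lowers regrowth and still leaves the plants infected.

Freezing after 135 minutes occasionally gives a clean plant, roughly one per 60 tips, though this rests on very few plants. Expect to lose at least 95% of tips, and some regenerants to stay infected. The same exposure without freezing does not clear the virus, and limited evidence suggests that 90–120 minutes with freezing also fails.

**Why**

One possible explanation is that osmotic and chemical stress adds to freezing and kills infected cells near the meristem. Alternatively, the treatment might merely select rare tips that would have come through clean anyway. Low regrowth is not an established sign of clearance, so judge exposures by virus tests.

**What to do**

Pretreat the shoots if you can, then freeze tips after 60 minutes in PVS2. Four weeks on 100 mg/L ribavirin followed by freezing leaves most regenerants clean, with roughly 10–30% regrowth. Ribavirin alone allows much more regrowth but cleans only a fifth to half. Without antivirals, pretreat for two weeks with 16-hour days at 40°C and nights at 28°C. After freezing, expect roughly 10–25% regrowth, with a fifth to two-thirds of regenerants clean.

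A workable freezing procedure is:

1. Preculture 1 mm apical tips in 0.3 M sucrose for 24 hours, then 0.7 M for 16 hours.
2. Expose them to PVS2 at 22°C, then freeze on foil in liquid nitrogen for an hour.
3. Thaw in 1.2 M sucrose prewarmed to 40°C and leave for 20 minutes at room temperature. Hold overnight on 0.6 M sucrose, then transfer to recovery medium, keeping tips dark for a week.
4. Count organized shoots, because many surviving tips never regrow.
5. Test by RT-qPCR at three months, and retest negatives after three months in the greenhouse.

**Limits**

This applies to virus S alone or with virus A or M. Ordinary cryotherapy sometimes removes virus A, and reportedly virus S in an occasional cultivar. Long exposure's benefit isn't established for other crops or viruses, so check first.

**The decision**

If cryotherapy must work alone, compare your usual exposure with 135 minutes. Keep the usual time if it gives clean plants. If only the long one does, scale up generously. Small batches easily yield none, so if neither works, use more tips or reconsider pretreatment.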